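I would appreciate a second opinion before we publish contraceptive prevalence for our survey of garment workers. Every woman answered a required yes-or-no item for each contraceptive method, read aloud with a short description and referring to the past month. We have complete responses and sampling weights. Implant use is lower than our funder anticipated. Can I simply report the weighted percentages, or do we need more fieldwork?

Report the weighted percentages with confidence intervals that reflect your design. Extra questioning matters when women must volunteer their methods. Naming each can then double reported implant or injectable use in places, with modern gains rivaling or exceeding traditional ones. That effect is inconsistent across settings, so test it locally if you ever adopt an open question.

Your respondents already heard and answered every item, leaving no unnamed method to recover. Divide weighted users by the weighted total, state how you counted concurrent methods, and label the estimates as self-reported.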